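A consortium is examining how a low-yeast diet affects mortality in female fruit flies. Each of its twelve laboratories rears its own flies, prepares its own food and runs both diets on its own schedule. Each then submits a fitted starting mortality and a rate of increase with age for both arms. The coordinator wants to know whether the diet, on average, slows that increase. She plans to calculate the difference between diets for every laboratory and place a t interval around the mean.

Animals in one lifespan cohort share food, housing and history, all of which can influence when deaths occur. In the Gompertz hazard, h(t) = a·exp(bt), a change in that timing can move an apparent benefit between baseline and slope while barely altering the hazard ratio. An interval calculated within one cohort omits this variation, so even a very narrow one cannot establish how a diet generally acts.

Here, however, the observations are twelve independent cohorts. Any tendency for the slope effect to wander between experiments is already present in their scatter, and the coordinator's ordinary analysis is appropriate.

For each laboratory, subtract the control slope from the low-yeast slope. Calculate the mean and standard deviation, s, of these differences, and plot them to check for gross outliers. With eleven degrees of freedom, the 95% interval is the mean ± 2.20·s/√12. If it lies wholly below zero, conclude that the diet slows demographic aging on average under the consortium's conditions. Summarize the differences in log baseline likewise, and present both beside the survival curves.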